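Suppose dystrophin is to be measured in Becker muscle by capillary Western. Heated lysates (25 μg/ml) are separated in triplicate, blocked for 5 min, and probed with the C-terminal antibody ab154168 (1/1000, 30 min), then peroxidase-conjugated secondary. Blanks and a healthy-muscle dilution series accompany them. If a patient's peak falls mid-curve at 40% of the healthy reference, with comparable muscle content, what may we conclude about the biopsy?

The 40% figure is a comparison with healthy muscle, so the question is whether anything makes a molecule of patient dystrophin give less or more signal than a molecule in the standards.

One possibility is that antibody at 1/1000 does not occupy every epitope in 30 minutes. Full occupancy is unnecessary, however. If a similar fraction is bound in each capillary, that fraction cancels against the dilution series. Distortion would require the antibody to be appreciably depleted, which is unlikely with the minute amount of dystrophin present at 25 μg/ml total protein. Any such limitation would also flatten the top of the standard curve, whereas this patient falls mid-curve, bracketed by standards treated identically.

Another is that the Becker protein might lack the epitope. Most Becker mutations are in-frame deletions within the rod domain, which preserve the C-terminus, and a clear peak shows that the protein is being recognised. After denaturation, a distant internal deletion should have little effect on binding. The peak may run somewhat smaller than normal, but the short C-terminal isoforms, such as Dp71, separate well away from it. Replacement of muscle by fat or fibrous tissue could lower the signal considerably, but comparable muscle content removes that explanation here.

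The biopsy can therefore be taken to contain about 40% as much dystrophin as the healthy reference, a partial reduction consistent with Becker muscular dystrophy. The protein retains its C-terminal epitope and is probably internally shortened, depending on the mutation. The value is an average for the sampled tissue relative to that particular reference, and it measures abundance, so it does not imply 40% of normal function.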